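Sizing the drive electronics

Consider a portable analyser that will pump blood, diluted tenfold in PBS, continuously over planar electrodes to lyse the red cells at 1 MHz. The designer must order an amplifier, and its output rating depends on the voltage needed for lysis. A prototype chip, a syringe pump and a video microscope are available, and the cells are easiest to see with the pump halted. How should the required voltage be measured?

A voltage found with the pump halted could oversize the amplifier or condemn a working chip. Stationary red cells can settle on electrode centres and survive where flowing cells lyse, although the evidence for this is thin. Keep pumping, confirm that intact cells exit unpowered, then film both ends under power. Allow about 20 seconds for cells to vanish from the outlet while still entering the inlet, staying well below 55 °C. Switch off and confirm their return. Repeat across voltages and speeds. Faster flow needs more voltage, so size the amplifier for the fastest intended flow.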